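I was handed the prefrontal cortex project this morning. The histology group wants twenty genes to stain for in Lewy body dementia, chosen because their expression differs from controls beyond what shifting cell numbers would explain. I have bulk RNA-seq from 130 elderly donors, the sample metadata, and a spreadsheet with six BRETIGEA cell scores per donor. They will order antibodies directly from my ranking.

I must first decide which scores deserve to be covariates, because my ranking inherits that choice. Even unrelated markers yield a score. BRETIGEA's oligodendrocyte progenitor (OPC) markers hardly covary in aged cortex, so I expect to keep only the other five types.

I'll get median pairwise correlations for each type's top 100 markers, reading roughly 0.1 as suspect and 0.4 upward as usable. I'll also correlate scores across 100 random draws, taking 50 of the top 500 markers, or 25 of 250 for OPCs. Anything both incoherent and unstable goes before I rank genes.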